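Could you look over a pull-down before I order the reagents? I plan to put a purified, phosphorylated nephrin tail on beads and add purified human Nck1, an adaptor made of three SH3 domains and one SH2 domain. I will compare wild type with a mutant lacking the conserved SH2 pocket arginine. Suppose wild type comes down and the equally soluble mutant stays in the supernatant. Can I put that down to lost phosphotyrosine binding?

Yes, that is the right reading. Pocket mutants become hard to interpret when the readout is catalysis and the SH2 domain also activates a kinase domain by touching it. Human Fes is such an enzyme, and its R483M mutation both abolishes binding and shifts NMR signals on the isolated domain's kinase-activating surface. Nck1 has no catalytic domain to activate, and your experiment measures association directly between two purified proteins.

Set up the usual pull-down. Load equal amounts of phosphorylated tail onto two portions of beads, and add wild-type or mutant Nck1 at the same concentration. Include unphosphorylated tail and empty beads for each protein. Wash all samples identically, then run the input, unbound and bound fractions on a gel.

Wild type should be recovered above background only with the phosphorylated tail. If the mutant stays at background on those same beads, report that Nck1 associates with the tail through its SH2 phosphotyrosine pocket. Go ahead and order the reagents.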